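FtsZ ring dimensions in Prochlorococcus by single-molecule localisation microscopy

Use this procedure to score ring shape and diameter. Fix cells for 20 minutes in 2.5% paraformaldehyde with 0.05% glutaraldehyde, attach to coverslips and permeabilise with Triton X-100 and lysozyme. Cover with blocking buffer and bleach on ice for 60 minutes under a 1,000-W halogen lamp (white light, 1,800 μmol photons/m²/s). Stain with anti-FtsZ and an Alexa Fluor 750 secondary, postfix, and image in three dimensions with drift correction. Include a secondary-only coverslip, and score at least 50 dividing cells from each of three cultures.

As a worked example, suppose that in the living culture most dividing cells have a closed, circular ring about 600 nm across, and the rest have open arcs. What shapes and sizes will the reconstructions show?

My first question is what actually blinks here. It should be antibody-bound Alexa Fluor 750, but Prochlorococcus is full of divinyl chlorophyll, whose fluorescence could bury those events. The bleach removes much of it before the dye is added, and near-infrared excitation largely avoids what remains. Without FtsZ labelling, I would expect scattered or membrane-like background rather than a narrow midcell band, and the secondary-only coverslip checks this.

Could an hour of intense light break rings into arcs? Illuminated pigments generate reactive oxygen, which may damage some epitopes. But the cells are already crosslinked and on ice, and the intensity is roughly that of full sunlight. Changing the shape would require moving fixed filaments or erasing long stretches of epitopes, whereas somewhat patchier labelling is much more likely.

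I also wonder about measurement blur. The antibodies add roughly 10–20 nm, and axial resolution is perhaps 50–100 nm. That thickens the ring, but is small against 600 nm.

I therefore expect mostly closed, approximately circular rings about 600 nm across, measured through the middle of the band, with a minority of open arcs. The rings may look beaded, and a few may be ambiguous, but the reconstructions should reflect the living culture.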